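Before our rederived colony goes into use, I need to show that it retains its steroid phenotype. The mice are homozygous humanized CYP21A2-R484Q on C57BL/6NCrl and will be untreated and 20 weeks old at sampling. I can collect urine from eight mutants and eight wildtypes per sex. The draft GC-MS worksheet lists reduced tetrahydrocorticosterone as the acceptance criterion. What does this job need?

That criterion could fail a perfectly good colony. Wildtype males of this line can have no detectable urinary tetrahydrocorticosterone, which leaves mutants nothing to fall below. My lead marker should be the tetrahydroprogesterone with three added hydroxyl groups, since it is raised in both male and female mutants.

I'll book metabolic cages for 24 hours and hold the urine at −80 °C. Four mice per sex and genotype will go through full-scan GC-MS first, with results expressed as daily output. Alongside the lead marker I'll check pregnanediol isomers, 11-oxo-pregnanediol and tetrahydrocorticosterone. A conventional compound can take over if it separates the groups just as well and I can get an authentic standard. The remaining mice will provide an independent check.

There is no established diagnostic cutoff, so I'll judge groups against same-sex wildtypes, and I'll mark the metabolite's structure as tentative. I'm rewriting the criterion to require an increase in the progesterone metabolite in each sex, with lower tetrahydrocorticosterone counted as support in females only.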